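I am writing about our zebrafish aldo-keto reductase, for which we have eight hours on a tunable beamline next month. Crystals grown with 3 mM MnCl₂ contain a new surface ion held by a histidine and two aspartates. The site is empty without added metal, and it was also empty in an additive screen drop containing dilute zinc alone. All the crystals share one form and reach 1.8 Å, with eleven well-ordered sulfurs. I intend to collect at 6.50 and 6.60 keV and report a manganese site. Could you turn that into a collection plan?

Keep those energies, but add a pair across the zinc edge. Your pair can show that manganese is present, yet its signal would roughly triple even if half the ions were zinc. Zinc generally binds such ligands more tightly and can enter unnoticed with the protein, solutions or plasticware. Your zinc-only drop does not exclude it, because that drop does not show what binds once MnCl₂ is present. How often this happens is not established, so measure it directly.

Before the trip, grow extra crystals with 10 µM ZnCl₂ alongside 1 mM MnCl₂. Their relative zinc signal should rise if zinc competes. Avoid millimolar zinc, which may cause precipitation.

At the beamline, begin with fluorescence emission spectra at about 12 keV from crystals with and without MnCl₂. Scan the edges of zinc and every metal detected. Then collect low-dose anomalous datasets from a single crystal from your original condition at 6.50, 6.60, 9.60 and 9.70 keV. Bracket any other candidate too, using 7.07 and 7.17 keV for iron. Repeat with a zinc-supplemented crystal.

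Afterward, calculate anomalous difference maps using one set of phases and one resolution cutoff. Put them on a common scale with A = f″(S) × site peak / mean sulfur peak, where f″(S) is 0.8 at the two lower energies and 0.4 at the two higher ones. Each metal's f″ rises by about 3.4 electrons across its own edge while the other's barely changes, so the occupancies are:

q(Mn) ≈ [A(6.60) − A(6.50)] / 3.4

q(Zn) ≈ [A(9.70) − A(9.60)] / 3.4

Quote these as estimates, because sulfur peaks are weak and B-factors differ. Report a mixed site if both edges jump, and manganese alone only if good data show no competing jump. If you miss the zinc pair, call the assignment provisional. None of this establishes which metal binds in the fish.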